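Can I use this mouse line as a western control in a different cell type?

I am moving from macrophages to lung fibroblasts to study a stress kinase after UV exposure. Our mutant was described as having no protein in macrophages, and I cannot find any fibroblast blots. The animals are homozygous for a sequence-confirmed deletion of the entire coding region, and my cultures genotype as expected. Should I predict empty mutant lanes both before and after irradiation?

Best answer: Whether a blank lane carries over between cell types depends on what the mutation leaves behind. An intronic substitution that merely weakens a splice donor preserves all the coding exons. Another cell type may then produce protein through some normal splicing or an in-frame skip. The GCN2 allele Atchoum, for instance, is described as protein-negative in macrophages but yields protein in fibroblasts regardless of UV. With that sort of allele, you would anticipate a band until you had checked your cells against a validated deletion.

Your mice have lost the whole coding region, so that concern does not apply. No pattern of splicing can restore the missing sequence, and neither can irradiation.

Go ahead and predict no specific band in either mutant lane, with either a total or a phospho-specific antibody. Run wild-type and mutant fibroblasts, untreated and irradiated, with your normal loading control. You need no additional strain. If something does appear in the mutant lanes, look into ordinary causes such as cross-reactivity or spillover from the next well.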